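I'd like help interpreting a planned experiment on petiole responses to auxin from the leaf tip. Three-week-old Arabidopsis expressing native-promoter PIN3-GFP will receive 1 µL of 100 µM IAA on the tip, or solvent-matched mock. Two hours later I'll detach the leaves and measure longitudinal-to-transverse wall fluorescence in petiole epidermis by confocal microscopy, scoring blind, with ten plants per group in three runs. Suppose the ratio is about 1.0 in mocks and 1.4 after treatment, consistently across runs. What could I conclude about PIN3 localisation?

The ratio compares walls within the same tissue, so a uniform change in PIN3-GFP brightness would not move it. The solvent-matched mocks share the droplet, detachment and imaging geometry, and blind scoring across three runs makes a consistent shift credible. Two hours is also a reasonable time for auxin to reach the petiole and for PIN3 distribution to change.

A 100 µM drop is a strong stimulus, and might do something that the leaf's own auxin does not do after a light cue. That would matter for a claim about natural shade responses. Your question, though, is how PIN3 responds to auxin supplied at the tip, and this treatment tests that directly.

You could conclude that applying IAA to the leaf tip shifts PIN3-GFP distribution in the petiole epidermis within two hours, from roughly equal signal on the two wall orientations to a preference for longitudinal walls. The longitudinal-to-transverse ratio rises by about 40%, consistent with a greater relative capacity for lateral auxin transport.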